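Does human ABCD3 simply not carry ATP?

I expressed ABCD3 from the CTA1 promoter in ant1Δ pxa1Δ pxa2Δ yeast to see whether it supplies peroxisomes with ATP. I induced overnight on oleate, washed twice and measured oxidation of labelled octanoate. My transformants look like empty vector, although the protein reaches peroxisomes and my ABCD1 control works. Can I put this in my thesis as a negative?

Best answer: Repeat it with cells grown on ethanol, without added fatty acids, before you decide. Yeast turns oleate into oleoyl-CoA, a good ABCD3 substrate that apparently competes with ATP. Washing does not cure this. Your control cannot reveal the problem, because ABCD1 prefers longer chains and works on oleate anyway.

Keep your construct, since CTA1 is active without oleate. Preculture it and the empty vector strain for at least 24 hours in selective 0.5% glucose medium. Then grow both overnight at 28°C in 2% ethanol, 6.7 g/L yeast nitrogen base, 1 g/L yeast extract and 25 mM potassium phosphate at pH 6, plus required supplements. Leave out Tween 80 too, as it is an oleate ester. You will still have enough β-oxidation capacity.

Wash the cells and bring them to OD600 1 in 9 g/L NaCl without glucose. Dilute tenfold into saline with 50 mM MES at pH 6 and 10 µM [1-¹⁴C]octanoate. After one hour in sealed vials at 28°C, stop with perchloric acid and collect CO₂ in NaOH overnight. The rate is (labelled CO₂ + acid-soluble products) / (time × cell number).

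Run parallel cultures with oleate added, always comparing against empty vector from the same medium. If competition is responsible, the gain should shrink with oleate.

Octanoate activation also needs CoA, so confirm any gain with a peroxisome-targeted ATeam ATP sensor. For that measurement, put cells in MES with 2% glucose, correct for background, and subtract the nonbinding sensor's 527/475 nm emission ratio from the active sensor's. Use a cytosolic sensor to check that cytosolic ATP is comparable.

Word the thesis cautiously. The case for ABCD3 rests on oxidation alone, competition has not been shown with purified protein, and switching carbon source also changes metabolism and expression.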